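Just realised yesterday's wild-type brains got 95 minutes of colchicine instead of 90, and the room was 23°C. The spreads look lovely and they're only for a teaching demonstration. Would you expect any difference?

No, I wouldn't expect any noticeable difference. Five extra minutes is only about 6% more exposure, and 23°C is a normal room temperature for incubating larval brains. In principle you might get a few more metaphases and slightly shorter chromosomes, but that would be lost in the ordinary variation between brains. Lovely spreads are all the check you need, so jot down the actual time and use them.

A little preparation will help the demonstration go smoothly:

- Note the stage coordinates of your best few spreads so that you can find them quickly.
- Photograph one or two as a backup and for pointing out individual chromosomes.
- If the slides are fluorescently stained, keep them sealed and dark at 4°C, and close the shutter between students to limit bleaching.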